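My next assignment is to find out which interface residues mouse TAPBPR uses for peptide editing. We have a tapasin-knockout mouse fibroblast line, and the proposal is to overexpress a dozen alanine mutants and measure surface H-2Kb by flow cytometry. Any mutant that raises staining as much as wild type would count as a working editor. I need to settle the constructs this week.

I cannot assume that staining tracks editing. With human TAPBPR and HLA-A\*02:01 in tapasin-knockout Expi293F cells, the overexpressed intracellular protein rescues even when TN6 disrupts its binding to folded MHC-I. The fix there is to put the luminal domain on the HLA-G transmembrane domain, which preserves wild-type rescue and removes TN6 rescue.

My species, cells and MHC-I all differ, so that is a reason to check my system. The chimera may not transfer either. Mouse and chicken versions fail to rescue HLA-A\*02:01, although purified chicken TAPBPR catalyzes exchange, so a blank would not prove inactivity.

I will pilot empty vector, a wild-type HLA-G chimera and its TN6 equivalent, reading H-2Kb at 24 hours along with total and surface TAPBPR. I need wild type to rescue and TN6 to stay at baseline at matched expression before scoring anything as (mutant − vector)/(wild type − vector). Even then, hits will need biochemical confirmation.

Until those controls separate, I will judge the alanine mutants by fluorescent peptide exchange with purified ectodomains.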